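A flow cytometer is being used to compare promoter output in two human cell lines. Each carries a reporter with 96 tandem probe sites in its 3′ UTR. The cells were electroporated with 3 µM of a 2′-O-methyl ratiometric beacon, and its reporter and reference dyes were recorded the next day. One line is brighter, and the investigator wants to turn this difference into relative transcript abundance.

A hasty comparison could credit the promoter with RNA that accumulated because of the probe.

After subtracting autofluorescence, bound signal is S = reporter − (reference × R), where R is the unbound probe's reporter-to-reference ratio at matching settings. At dose c, roughly,

S ∝ N × d(c) × g(c).

Here N is undisturbed abundance, d is detection efficiency, and g is the probe's fold effect on expression. Detection typically saturates around 0.4-0.8 µM, whereas g can exceed 1 from about 1.6 µM in some lines. These boundaries rest on little evidence, so find both factors in each line.

FISH sees N × g transcripts, so dividing beacon-matched spots by FISH spots cancels g. Two separate measurements are therefore needed.

For d, titrate 0.05-5 µM, fix at 5 hours, and match beacon spots to coding-region single-molecule FISH under a microscope. For g, divide mRNA and protein levels by those of cells electroporated without probe, at 24 hours and at readout.

Choose the lowest dose where d has plateaued and g ≈ 1. Repeat the cytometry within 5 hours of loading, checking the semiquantitative S against spot counts.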